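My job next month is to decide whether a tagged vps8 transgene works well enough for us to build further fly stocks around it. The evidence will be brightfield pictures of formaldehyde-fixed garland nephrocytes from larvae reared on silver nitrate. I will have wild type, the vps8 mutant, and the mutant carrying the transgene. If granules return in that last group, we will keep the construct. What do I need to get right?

These pictures arise because nephrocytes collect dietary silver in their lysosomes, where it shows up as inclusions. After fixation, those can be no more than yellowish. If I simply photograph what I see, I might mistake faint granules for failed rescue and discard a useful construct.

A short UV exposure seems to turn them brown, and after it the two reference genotypes are easy to separate: wild type has distinct brown granules and vps8 has hardly any. I want my transgenic cells judged under that same condition.

So I'll pick fields in brightfield, then time 10 seconds of the 100 W mercury lamp through the DAPI filter before each brightfield photograph. The optics and camera settings stay put. Blank-looking cells get the full exposure too, as do normal cells from silver-free food, which must develop no brown granules for me to credit silver.

I can't claim complete rescue from a matching shade, because the assay's sensitivity to mild defects is unsettled. I'll keep the construct if clear granules return while the mutant alone stays almost empty.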